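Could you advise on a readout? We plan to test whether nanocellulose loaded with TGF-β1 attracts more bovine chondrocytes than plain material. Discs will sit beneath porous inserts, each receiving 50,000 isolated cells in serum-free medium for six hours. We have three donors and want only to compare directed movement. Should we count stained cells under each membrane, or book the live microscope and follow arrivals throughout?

You are inferring attraction from arrivals, which misleads whenever one group has more cells free to travel. That can happen in cartilage explants kept for weeks. Their surface erodes and apparently releases chondrocytes, so a protective factor can look like a poor recruiter. Reports are mixed, and people running those cultures should check by scoring erosion beside implant counts.

For that bias to arise, though, tissue breakdown has to set the supply of cells. You set it with a pipette, at 50,000 per insert, and six hours leaves little time for division. These are the ordinary conditions of a chemotaxis assay, where endpoint counts work.

Take the first option. Fix at six hours, wipe the upper face, stain, and count the underside blind. Compare loaded and plain discs within each donor, using the usual no-gradient control to distinguish directed from random movement.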